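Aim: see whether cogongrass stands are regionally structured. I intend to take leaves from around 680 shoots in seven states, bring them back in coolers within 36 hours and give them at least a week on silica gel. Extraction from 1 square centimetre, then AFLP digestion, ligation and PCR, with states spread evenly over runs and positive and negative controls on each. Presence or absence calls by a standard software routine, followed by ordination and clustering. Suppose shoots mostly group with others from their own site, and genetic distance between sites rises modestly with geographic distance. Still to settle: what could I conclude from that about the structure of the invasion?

The obvious reading is that stands are genetically distinct locally, with modest isolation by distance across the region.

Inconsistent AFLP amplification or scoring could undo this if it followed geography, for example if each state had its own run. Here states are spread evenly over runs, controls would reveal a bad run, and all samples get the same drying and scoring. Some bands will still be miscalled, but those errors should mostly inflate distances between all shoots and blur the groups. They have no evident way to make nearby sites more alike than distant ones, so noise is a poor explanation for the pattern.

The reading holds. The invasion is spatially structured rather than well mixed, most clearly at the level of the site, with a weaker regional gradient. This fits stands being founded by a few genotypes and expanding locally, as expected for a rhizomatous grass, with more movement between nearby sites than distant ones. The modest slope leaves room for occasional long-distance transport.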